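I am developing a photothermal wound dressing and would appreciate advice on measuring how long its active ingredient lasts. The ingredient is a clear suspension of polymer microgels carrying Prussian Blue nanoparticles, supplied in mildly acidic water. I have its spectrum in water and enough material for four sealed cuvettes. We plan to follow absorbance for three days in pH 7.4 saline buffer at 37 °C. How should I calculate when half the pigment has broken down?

Define half against the absorbance of each cuvette just after mixing with buffer. At pH 7.4, Prussian Blue undergoes a reversible spectral change within seconds: its peak moves toward the blue and loses about a fifth of its height. The pigment is still there, so using your water spectrum would put the halfway point too early.

Warm the buffer to 37 °C first, and blank with it. Add the suspension, mix, and scan within a minute. Use the peak wavelength from that scan for all later readings. Read repeatedly for five minutes, then at intervals over three days, checking pH and clarity as you go.

With blank-corrected values, plot 100 × A(t) / A(0), where A(0) is that cuvette's first buffer reading. Your answer is the time at which the curve crosses 50%, bearing in mind that absorbance is a proxy for intact pigment.

The step and decay rate are uncertain for warm microgels, so inspect those early readings. If they fall quickly, extrapolate them to the moment of mixing to obtain A(0).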